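A clinical chemist would naturally assume that harder centrifugation gives cleaner plasma. For the lipid sphingosine 1-phosphate, that holds only at first. A moderate spin removes the platelets that inflate its value, but a long, hard spin raises it slightly again, possibly by pressing it out of red cells.

I see a similar turn in fruit flies. When heat switches on a gene to start DNA replication in salivary glands, 37°C gives a later, more scattered start than 35°C, probably through uneven recovery of transcription. In each case, added force brings an unwanted effect that competes with the intended one.

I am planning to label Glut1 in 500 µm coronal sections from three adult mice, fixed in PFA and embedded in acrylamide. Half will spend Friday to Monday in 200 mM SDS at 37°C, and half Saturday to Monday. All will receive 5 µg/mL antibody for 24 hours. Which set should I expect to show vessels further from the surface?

I am comparing two strengths of one treatment, and the stronger wins only if both lie before the peak. Friday's extra day could be my hard spin or hotter pulse. Assuming that it must help, I would overpredict that set's depth, and might answer any disappointment by clearing longer.

The analogies cannot locate the peak. What is known here, on limited evidence, is that Glut1 labels about equally after one or two days and less deeply after three, probably because epitopes are damaged. So I expect Saturday's set to win. Since other labs get mixed results, I will add a one-day set and image all three identically. I will subtract background plane by plane, compare brightness and the depth of half-maximal signal, and adopt the clearing time with the best Glut1 profile.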